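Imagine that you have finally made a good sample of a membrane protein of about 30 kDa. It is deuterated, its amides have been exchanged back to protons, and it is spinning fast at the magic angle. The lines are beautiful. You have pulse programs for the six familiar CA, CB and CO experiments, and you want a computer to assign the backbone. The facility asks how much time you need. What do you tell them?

Ask for enough to record eight spectra: your six, plus one complete pair that makes the sequential links less ambiguous. With six alone, the computer may place only a quarter of your residues. Why? It knows that two carbons belong together only because they share an amide peak, and at this size even sharp amides overlap. Similar carbon shifts then offer it several neighbors.

So record (H)CANH and try the longer experiments briefly. If you have the signal, take the 4Ds, (H)COCANH and (H)(CO)CACONH. Now CA and CO arrive together in one peak, and you match them as a unit. Or take the 3Ds (H)N(CA)(CO)NH and (H)N(CO)(CA)NH, and walk along the chain by nitrogen shifts.

Either choice may give you about twice the coverage, but expect little from spectra beyond that. The evidence is narrow and doesn't tell us which pair uses time better. Test your own case by rerunning the assignment with subsets of your peak lists. When coverage flattens, check every stretch against the spectra and continue by hand.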